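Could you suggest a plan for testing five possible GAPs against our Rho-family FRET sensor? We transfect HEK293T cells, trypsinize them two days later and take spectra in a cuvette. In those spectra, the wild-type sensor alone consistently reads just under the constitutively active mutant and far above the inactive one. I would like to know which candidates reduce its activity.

Each spectrum reflects the sensor's state after both expression and harvesting. Trypsinization can switch some sensors off, as it does overexpressed TC10, and GAPs must then be measured in attached cells. Your sensor is still near its active mutant after harvest, so it has plenty of room to fall. Carry on with the cuvette.

Subtract a sensor-free blank, divide acceptor by donor emission, and compare each candidate with sensor alone over at least three independent transfections. Include both mutants, a known GAP and an unrelated GAP, and follow up reproducible decreases.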